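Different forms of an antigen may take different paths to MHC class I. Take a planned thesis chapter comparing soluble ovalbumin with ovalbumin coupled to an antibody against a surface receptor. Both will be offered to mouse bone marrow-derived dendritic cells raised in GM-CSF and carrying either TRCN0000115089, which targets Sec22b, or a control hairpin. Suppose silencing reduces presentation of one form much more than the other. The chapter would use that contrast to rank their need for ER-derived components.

Such a ranking requires the hairpin to distinguish ER delivery from other trafficking routes. In these cells, however, it also brings peripheral staining for insulin-regulated aminopeptidase (IRAP) and syntaxin 6 close to zero. Both mark storage endosomes, and both become fainter as Sec22b falls. Routine TAP and LAMP stains remain normal and give no warning.

The second change matters because removing IRAP is enough to impair cross-presentation. Phagosomes in IRAP-knockout dendritic cells mature prematurely and degrade antigen more quickly, even with normal arrival of calnexin and TAP. Comparing two antigens does not cancel the problem, since they need not rely equally on each route. The more sensitive form might have a greater need for ER components, for IRAP, or for both. IRAP's actual contribution in knockdown cells has not been established.

The comparison should therefore be built in five steps.

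1. Reserve silenced and non-targeting cells from each preparation used for presentation assays, so that the images describe the cells being tested.
2. Co-stain for Sec22b and IRAP, and in parallel for Sec22b and syntaxin 6.
3. Acquire confocal images with the same settings for both groups, keeping all signals below saturation.
4. Measure peripheral marker intensity and residual Sec22b in every cell, and plot one against the other. Substantial loss in depleted cells is the expected result and flags the confound. Preservation of both markers in well-depleted cells makes it unlikely.
5. For each antigen, express presentation by silenced cells relative to its own non-targeting control, and show these values alongside the plots.

Restoring Sec22b with an shRNA-resistant construct is a sensible additional test of specificity, although it cannot reveal which route either antigen uses. The chapter should rank the two forms by sensitivity to Sec22b knockdown, and extend that ranking to ER dependence only where independent experiments support it.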